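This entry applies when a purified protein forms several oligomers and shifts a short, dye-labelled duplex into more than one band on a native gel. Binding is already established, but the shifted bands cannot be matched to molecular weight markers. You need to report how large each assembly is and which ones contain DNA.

1. Bind, then fix mildly with glutaraldehyde for 20 minutes (0.025% suits p53). Excess distorts migration.
2. Add SDS buffer without heating, since heat might release DNA.
3. Run SDS-PAGE at 4°C to size the assemblies.
4. Scan the whole gel for dye. Although glutaraldehyde reacts poorly with duplexes, the probe can remain with fixed oligomers.
5. Stain for protein and overlay. Dye identifies the DNA carriers, whereas stain also shows empty oligomers.
6. Verify retention against unfixed and probe-only lanes, because it is established only for human and mouse p53.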